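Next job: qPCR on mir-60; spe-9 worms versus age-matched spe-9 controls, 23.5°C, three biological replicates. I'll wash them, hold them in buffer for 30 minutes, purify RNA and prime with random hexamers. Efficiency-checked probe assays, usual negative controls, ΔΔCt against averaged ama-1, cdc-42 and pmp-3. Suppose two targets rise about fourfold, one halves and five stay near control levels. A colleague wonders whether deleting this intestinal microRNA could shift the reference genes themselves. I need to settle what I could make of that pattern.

The RNA starts in whole worms, with intestine, germline and other tissues all contributing. Both strains share the spe-9 background, age and temperature, which limits differences from embryos. Washing and the 30-minute hold remove most bacteria, and any brief fasting is shared. Extraction losses and variation in hexamer priming affect targets and references largely together, while the efficiency checks and negative controls cover amplification. What reaches the final number is each target's whole-worm abundance relative to the three references.

A shift in those references would pass straight into that number, so the colleague's concern is fair in principle. To create a fourfold rise, however, their average would have to move by two cycles. That requires all three to fall fourfold, or one alone to fall about 64-fold. These genes encode an RNA polymerase subunit, a small GTPase and a peroxisomal transporter, and losing one intestinal microRNA is unlikely to move such different genes that far across the whole animal. Even a twofold change in one would bias the results by only about 1.26-fold.

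The pattern supplies its own check, because a reference error multiplies all eight targets equally. If the fourfold rises were artefacts, the five apparently steady targets would all have had to fall fourfold, and the halved one eightfold. Explaining away the halving would likewise require those five to have doubled in step with the references. Stable references are much the simpler explanation.

The pattern can therefore be read as selective expression changes in mir-60 mutants in this background: two transcripts rise about fourfold, one falls by about half, and five change little. The halving, at one cycle, is the least precisely sized effect. Comparing the Ct differences among the three references across genotypes would answer the colleague from the same data. The results would not establish which genes are direct mir-60 targets or in which tissue they change.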